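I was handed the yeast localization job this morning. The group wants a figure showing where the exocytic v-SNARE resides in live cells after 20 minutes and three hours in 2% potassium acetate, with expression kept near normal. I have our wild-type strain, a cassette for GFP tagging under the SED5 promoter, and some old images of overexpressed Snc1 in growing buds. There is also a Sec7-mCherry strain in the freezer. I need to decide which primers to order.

My first impulse is to tag SNC1, but those old pictures owe their brightness largely to overexpression. With this cassette, nearly every starved cell would show haze, and I would miss the compartment. Snc2 should stay bright on enlarged trans-Golgi network puncta. I will therefore order primers to put one GFP at the N-terminus of Snc2, at its own locus. I will make the matching Snc1 strain too, since the difference is documented in only one background.

The freezer strain is tempting, but Sec7 is peripheral, and starvation strips some such proteins from the Golgi. I want a marker that crosses the membrane, so I will add three mCherry copies to the C-terminus of Drs2.

I will look at growing cells first, expecting about five red puncta, and then at both starvation times, expecting one to three larger ones. I need full-depth stacks roughly ten seconds apart because overlap changes. I will count cells with foci in each color before testing colocalization, which I cannot assume just because both proteins overlap with Tlg2.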